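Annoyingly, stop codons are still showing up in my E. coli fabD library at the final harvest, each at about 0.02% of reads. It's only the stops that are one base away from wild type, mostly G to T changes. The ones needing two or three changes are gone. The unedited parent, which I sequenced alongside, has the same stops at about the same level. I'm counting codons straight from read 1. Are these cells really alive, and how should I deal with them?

Those stops are almost certainly errors from library preparation or sequencing, and you don't need living cells to explain them. Your unedited parent has them at the same level, and the stops needing two or three changes, which errors rarely create, have disappeared. Your selection looks to have worked.

The G to T bias points first to oxidative damage, because 8-oxoguanine pairs with A during PCR. Miscalled bases are the other main candidate, since you're using read 1 alone. If you have an overlapping read 2, merge the pairs and require both reads to agree at Q30 or better. Miscalls will mostly vanish, while damage and polymerase errors will remain because both reads carry them. With only read 1, see whether a Q30 filter on all three codon bases lowers the counts.

For the current data, subtract each variant's frequency in the parent from its frequency at each time point. Flag anything whose starting frequency is less than about five to ten times that background, and treat final frequencies at background as upper limits on fitness. Do this for all single-base variants, because the same errors will make lethal missense changes look tolerated. Set your null baseline from the stops needing two or three changes. Where an amino acid is also encoded by a codon at least two changes from wild type, score it from that codon. If subtraction proves too noisy, drop the single-base variants altogether.

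Next time, use a high-fidelity polymerase with plenty of template and as few cycles as you can, sequence with fully overlapping pairs, and keep the parent control. Store the DNA in TE and avoid UV exposure and harsh shearing. Treating the template with Fpg, or a repair mix containing it, reduces the oxidative errors. If you redesign the library, make every programmed codon differ from wild type by at least two bases, or add a silent marker beside it.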